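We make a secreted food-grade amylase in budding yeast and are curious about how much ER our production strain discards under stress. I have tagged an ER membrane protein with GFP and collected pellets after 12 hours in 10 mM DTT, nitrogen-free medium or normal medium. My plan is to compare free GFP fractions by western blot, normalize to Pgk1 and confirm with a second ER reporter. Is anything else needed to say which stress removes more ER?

Image how much reporter reaches the vacuole, and rank the stresses on that. Repeat your three cultures with a red vacuole lumen marker, photograph them at 12 hours with identical settings, and correct for background. Then calculate:

Delivery = (vacuolar GFP / whole-cell GFP) in treated cells − the same ratio in untreated cells.

This matters because your DTT dose can shut down vacuolar proteolysis. Intact fusion protein inside the vacuole still fluoresces, but a blot scores it as never having arrived. The shortfall could be enough to put starvation first wrongly. Pgk1 normalization only corrects loading, and a second reporter needs the same proteases, so neither would reveal the error.

Vacuolar pH affects the fluorescence ratio, which has not been validated. You can check it by looking for ER inside vacuoles with electron microscopy.

Don't substitute counts of cargo-filled autophagosomes, although these are useful in fusion-defective fission yeast. In your organism, DTT-induced ER whorls enter the vacuole directly, even without core Atg proteins. Use your existing pellets to describe processing only.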